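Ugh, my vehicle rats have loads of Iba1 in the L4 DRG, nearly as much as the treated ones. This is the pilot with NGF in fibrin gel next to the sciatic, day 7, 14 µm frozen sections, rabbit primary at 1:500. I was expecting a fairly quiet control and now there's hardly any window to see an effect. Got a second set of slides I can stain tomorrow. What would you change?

My best bet is that much of this is real. Normal DRGs contain plenty of Iba1-positive resident macrophages, and sciatic exposure plus fibrin can add more by day 7. Tomorrow I'd add CD68 (mouse ED1) and NeuN or a fluorescent Nissl stain, and include contralateral L4, naive tissue if available, and a no-primary slide. Choose a third host species for NeuN.

1. If contralateral and naive ganglia look similar to vehicle, you're seeing the resident population. Measure CD68 within Iba1-positive cells and the percentage of neurons ringed by macrophages.
2. If only the operated side is high, suspect surgery or gel. Stain an adjacent section for ATF3, since many positive neuronal nuclei indicate axonal injury. That wouldn't rule out the gel, which might add macrophages without raising ATF3 further. Next time, minimise nerve handling, reduce gel volume and add a sham group with the same exposure but no gel to see whether it contributes.
3. If the signal is diffuse or appears without primary, address background. Block in 5 to 10% serum, use rat-adsorbed secondaries, and try 1:1000 alongside 1:500. Granules glowing across channels are probably autofluorescence.

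Analyse three to five spaced sections per rat, blinded, with fixed imaging settings and only neuron-rich regions included. If the groups still overlap, NGF may have little effect on ganglion macrophages at this dose and time. Save a slide for CGRP, which NGF upregulates, and examine the nerve beside the gel.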